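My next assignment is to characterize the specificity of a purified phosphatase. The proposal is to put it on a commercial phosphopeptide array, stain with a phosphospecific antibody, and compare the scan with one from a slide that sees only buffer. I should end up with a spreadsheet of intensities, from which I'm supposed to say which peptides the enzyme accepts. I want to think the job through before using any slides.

What would a low number in that spreadsheet mean? It would mean that little antibody stuck to the spot. Phosphate removal is one way to get there, but the number can't tell me that it happened. There is even a hint, from the phosphatase XopH, that a dead mutant may score more hits than the working enzyme, though that could be a one-off. If I named substrates from two scans, we might spend months following peptides the enzyme never acted on.

So the job has two stages, and the second carries the conclusion.

The first stage is to get a sensible candidate list. I need buffer, active enzyme and catalytic mutant, each on duplicate slides, because neighboring spots can't tell me whether whole slides stain differently. The two proteins must be equally concentrated, and I'll start with 10 µg/mL for 2 hours. My measure will be loss = 1 − (treated signal / buffer signal). I'll fix the threshold at 70% now and apply it without exception, including to buffer against buffer.

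I can see three ways this could go. Hits with active enzyme alone would clear me for the second stage. Buffer hits or inconsistent duplicates would send me back to staining and normalization. Repeated mutant hits would make it worth trying to strip off bound protein ahead of staining, with 20 minutes each in 6 M and then 3 M urea, buffer slides included. I'd read restored signal as masking, and answer continued loss by checking whether the mutant preparation forms product in solution.

The second stage is to watch the reaction itself. I'll assay soluble copies of the candidates at 0.5–50 µM, with one random non-hit and one known substrate for comparison. At several times from 1 to 120 minutes, I'll quench with trifluoroacetic acid at a final 1%, then measure starting material and dephosphorylated product by HPLC. Only the peptides that give product will go into my report as substrates.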